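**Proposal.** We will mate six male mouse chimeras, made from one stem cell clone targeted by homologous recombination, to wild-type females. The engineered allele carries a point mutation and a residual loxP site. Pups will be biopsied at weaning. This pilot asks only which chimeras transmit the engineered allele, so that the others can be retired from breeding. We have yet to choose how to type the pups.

**Review.** The obvious assays all examine a short region in heterozygotes, so they could agree while missing the same thing. Targeting can leave a normal copy beside the mutant in a large tandem duplication, masked by the other chromosome. Correct Southern fragments and a mixed sequencing peak therefore cannot prove replacement.

That matters when the claim concerns copy number, but yours concerns only transmission. Your clone could carry such a duplication, and a pup with the engineered sequence would still have received it from its father.

Use ordinary PCR across the loxP site, with clone DNA, wild-type DNA and water as controls. No dosage assay is needed for this question. Keep each male that sires a positive pup, and record him as transmitting.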